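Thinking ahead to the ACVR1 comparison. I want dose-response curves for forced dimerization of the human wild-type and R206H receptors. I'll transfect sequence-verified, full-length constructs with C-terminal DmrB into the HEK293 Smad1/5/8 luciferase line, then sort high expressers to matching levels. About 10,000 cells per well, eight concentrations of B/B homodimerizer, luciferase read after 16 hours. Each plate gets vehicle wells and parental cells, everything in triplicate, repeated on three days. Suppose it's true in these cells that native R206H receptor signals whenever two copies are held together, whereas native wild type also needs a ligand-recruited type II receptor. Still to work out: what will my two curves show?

I'll follow the dimerizer first. It enters the cell and binds DmrB, which is an FKBP12 variant, and that gives me pause because FKBP12 normally restrains ACVR1. Could B/B strip off that brake and activate wild type? It is designed to prefer the F36V pocket by roughly a thousandfold, so nanomolar doses should leave endogenous FKBP12 largely alone. Even if the tag itself docks on the receptor and is displaced, wild type still needs phosphorylation by a type II receptor, which B/B doesn't recruit.

Next come the receptors. At high expression, chance encounters and serum ligands can produce signal without drug, especially from R206H. That could raise its baseline, but it would have to nearly saturate the reporter to hide the response, which seems unlikely. Sixteen hours is ample for Smad signalling to become luciferase.

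At the top doses, each DmrB could bind its own B/B molecule, leaving receptors unpaired. That needs a large excess, and confinement to the membrane favours bridging, so I'd expect it to affect only the end of the curve.

I therefore expect R206H to rise with dose, probably over roughly the subnanomolar to tens-of-nanomolar range, and then plateau, perhaps dipping near micromolar concentrations. Wild type should stay essentially flat at its own vehicle level, as should the parental cells. The fusions should thus reflect the supposed native difference. I'd add a BMP6 well for each line to confirm that the flat wild-type curve comes from cells still able to respond.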